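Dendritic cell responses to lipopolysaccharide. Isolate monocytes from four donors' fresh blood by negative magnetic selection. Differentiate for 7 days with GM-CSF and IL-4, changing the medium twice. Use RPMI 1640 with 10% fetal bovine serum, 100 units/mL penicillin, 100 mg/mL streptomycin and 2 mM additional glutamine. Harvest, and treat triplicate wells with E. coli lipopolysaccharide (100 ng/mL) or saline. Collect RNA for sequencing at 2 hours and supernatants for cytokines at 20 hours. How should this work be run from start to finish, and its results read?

Correct the streptomycin to 100 µg/mL before starting. The listed 100 mg/mL is a thousand times the usual dose and would kill the monocytes. It is almost certainly a unit error, since standard 100× stock contains only 10 mg/mL.

With that fixed, run the protocol as written. On day 7, confirm viable, immature cells that are CD14-low and CD209-positive. Split each donor's harvest between treatments, with separate wells for each time point. Average the triplicates and compare lipopolysaccharide with saline within donors, giving four biological replicates. Expect TNF, IL6, IFNB1 and chemokine transcripts to rise at 2 hours, and secreted TNF, IL-6 and IL-8 to be elevated at 20 hours, with IL-12p70 more variable.

Could a week in the corrected supplement distort this? It would have to substantially change how the cells respond to lipopolysaccharide. These are routine concentrations in which dendritic cells differentiate and respond well, and both arms share any small baseline shift. The paired differences can be read as the lipopolysaccharide response.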